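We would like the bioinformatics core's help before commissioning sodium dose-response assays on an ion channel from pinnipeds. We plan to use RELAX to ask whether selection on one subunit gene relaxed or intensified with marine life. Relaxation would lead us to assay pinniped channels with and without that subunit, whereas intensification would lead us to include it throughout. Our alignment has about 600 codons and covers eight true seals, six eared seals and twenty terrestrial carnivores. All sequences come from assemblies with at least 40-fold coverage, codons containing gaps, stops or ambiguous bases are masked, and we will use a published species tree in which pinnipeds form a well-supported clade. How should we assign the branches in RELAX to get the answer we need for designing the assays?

The obvious assignment is to make all pinniped branches the test set and the terrestrial carnivores the reference. Your coverage and masking make sequencing errors an unlikely source of false relaxation, the clade is well supported, and 600 codons across 34 species is a reasonable dataset, although short branches may limit power.

That assignment also assumes that true and eared seals share one selective regime, since RELAX fits a single intensity parameter, K, to the test set. Common ancestry does not guarantee this. The families differ in diving and fasting physiology, and a shift in one could drive a significant pooled result that you would then apply to both. With eight and six species, you can check this cheaply.

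The stem branch poses a related risk. A burst of adaptation on entering the sea could influence K while saying little about the living channels you will assay, so it is best kept out of the test set.

Masking could also hide something decisive. A real premature stop or frameshift would vanish from your alignment, and at this coverage it should not be presumed an error. Nothing you describe establishes that every pinniped still encodes an intact subunit.

I would therefore label the terminal and internal branches of both families as test, use the terrestrial branches as reference, and leave the pinniped stem unclassified. Take two precautions before commissioning assays. First, repeat the analysis with each family as the test set and the other unclassified, comparing K estimates and their uncertainty rather than significance alone. Second, inspect the unmasked pinniped sequences for stops and frameshifts.

If the families agree and the genes are intact, follow your rule, with significant K below one indicating relaxation and above one intensification. Otherwise, or if the result is inconclusive, assay with and without the subunit in a representative of each family that retains it. I am confident in this assignment, but only moderately expect the families to agree.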